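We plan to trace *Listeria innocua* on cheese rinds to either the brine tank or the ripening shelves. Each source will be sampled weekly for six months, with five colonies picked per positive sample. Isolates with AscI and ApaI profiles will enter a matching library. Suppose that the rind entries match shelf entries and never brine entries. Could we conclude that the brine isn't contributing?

**Best answer:** Thin sampling is the usual objection, but weekly visits with several colonies each make that a lesser concern.

Look at how an isolate gets into the library. When a filter acts before the comparison, anything inherently unable to pass looks absent. A genome variant caller does this when its depth filter rejects a real large deletion, leaving only a smaller one to be reported.

Your filter is the need for two profiles. A clone travelling from brine to rind could be removed at both ends, leaving the shelves to take all the blame. So you couldn't yet clear the brine.

Whole *L. innocua* clones, sometimes the dominant residents, give good AscI patterns while remaining untypeable with ApaI. Match all isolates by AscI first. Redo each failed ApaI digest once from a new plug, with a control known to cut. If the control and AscI digest succeed but ApaI fails again, keep the isolate under its AscI type plus "ApaI non-typeable". Shared failure doesn't prove identity, so sequence representatives of any such brine and rind match before naming a source.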